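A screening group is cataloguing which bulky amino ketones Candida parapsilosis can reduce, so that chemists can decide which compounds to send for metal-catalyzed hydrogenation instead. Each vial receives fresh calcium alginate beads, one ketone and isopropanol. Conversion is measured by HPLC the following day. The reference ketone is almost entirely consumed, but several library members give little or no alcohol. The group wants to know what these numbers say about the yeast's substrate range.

Rescreen the poor substrates in zinc-gelled beads before rejecting them. The reason follows from how endpoints arise.

In a simple first-order approximation, conversion is X = P(1 − exp(−kt)), where P is the plateau and t is time. The constant k describes the whole bead, including the gelling ion's influence.

When kt is large, X approaches P, so the reference ketone cannot expose a weaker bead. When kt is small, X is approximately Pkt, so conversion tracks bead activity. Slow ketones are therefore where zinc can substantially outperform calcium. It may support the zinc-containing reductase or alter permeability, though neither is established. Its faster decay during reuse never enters a single-use screen.

To apply this, dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool, and mix for an hour with 4 g lyophilized cells in 20 mL water. Form 1.5–2 mm beads in chilled 2% w/v zinc chloride, with calcium chloride controls. Cure for 12 hours and wash three times in 50 mM Tris (pH 7.5). Shake 0.3 g/mL beads in 25 mM Tris (pH 7.0) containing 10 mM ketone and 4% v/v isopropanol at 30 °C.

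Evidence covers few substrates, so compare each at 2, 4, 8 and 24 hours and verify enantiomeric excess.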